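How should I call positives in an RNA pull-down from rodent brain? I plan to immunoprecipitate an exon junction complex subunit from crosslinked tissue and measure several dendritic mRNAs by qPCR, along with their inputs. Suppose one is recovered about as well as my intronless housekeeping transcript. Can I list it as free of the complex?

You could be listing a bound RNA as free. Human eIF4A3 and Casc3 crosslink to intronless transcripts overall at above-control levels, so expect that possibility in rodents and test it. Different groups see different things, and some references look blank. Run a matched nonspecific-antibody IP in three biological replicates, then divide specific by nonspecific percent input for your housekeeping transcript. A value around one supports keeping it. If it is higher, try that same ratio for each dendritic mRNA as your initial alternative. Hold the negative call until then.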